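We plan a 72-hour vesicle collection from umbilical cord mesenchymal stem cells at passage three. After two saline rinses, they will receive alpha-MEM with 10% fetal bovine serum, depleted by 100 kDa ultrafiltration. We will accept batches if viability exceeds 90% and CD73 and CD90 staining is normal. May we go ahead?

Your cleanup acts on the cells' food supply, yet your checks ask only about survival and identity. Separations often remove more than their target, and underfed cells can stay alive while barely dividing.

That membrane takes out most serum protein, growth factors included. Even at 10%, cord cells can slow within 48 hours with normal viability and markers. Laboratories differ on this, but you could be approving batches from stalled cultures.

Switch to polyethylene glycol precipitation, which gives similar particle removal with about four times as much protein left. Bring the serum to 10% PEG 6000, refrigerate overnight, spin at 1,500 × g for 30 minutes, and sterile-filter the supernatant. On limited evidence, it supports growth at 5%, so begin there. Add one acceptance test: cell counts at 72 hours should match those in untreated serum, allowing for the dilution.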